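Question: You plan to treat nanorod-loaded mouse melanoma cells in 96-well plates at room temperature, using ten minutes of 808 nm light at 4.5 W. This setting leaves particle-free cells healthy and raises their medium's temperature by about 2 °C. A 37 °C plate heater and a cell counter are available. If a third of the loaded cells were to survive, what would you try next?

Model answer: Using the heater is the natural next move, but it shifts the baseline for the controls too. Whatever brings a target closer to injury also uses up the bystanders' safety margin. Keeping 4.5 W could thus produce impressive killing that no longer depends on nanorods. The small rise in the medium is no guarantee, probably because cells in the beam get hotter than the bulk liquid.

I would retest at 37 °C, expecting particle-free cells to tolerate perhaps only a fifth to a third of the old power. First I would expose them on the heater to 0, 0.5, 1, 1.5, 2 and 2.5 W, checking metabolism and cell number after 24 hours. Then I would treat loaded cells at a power below the first decline, alongside untreated, laser-only and particle-only wells.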